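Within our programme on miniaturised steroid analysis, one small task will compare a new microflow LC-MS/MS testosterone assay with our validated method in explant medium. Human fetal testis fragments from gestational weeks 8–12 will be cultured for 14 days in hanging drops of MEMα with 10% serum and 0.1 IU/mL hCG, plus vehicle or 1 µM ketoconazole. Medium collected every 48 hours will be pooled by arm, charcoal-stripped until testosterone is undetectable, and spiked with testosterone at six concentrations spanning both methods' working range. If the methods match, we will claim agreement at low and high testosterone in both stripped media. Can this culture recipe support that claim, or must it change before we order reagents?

Start by following where the measured testosterone comes from. The fragments will secrete an amount that depends on their age, their health, the hCG and the ketoconazole. Charcoal then reduces that amount to below detection, and you add back known quantities. Because a working range begins above the detection limit, the spike dominates even at the lowest level, and both methods see the same small remainder anyway.

This settles most worries about the recipe. Testosterone output might drift over 14 days, and 1 µM ketoconazole might suppress it only partly. Those things would matter if you relied on the two arms to supply high and low concentrations. Here the six spikes supply that range in each arm, however the tissue behaves.

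Next consider what survives stripping. Ten percent serum contributes several milligrams of protein per millilitre, along with lipids, and will probably outweigh anything a tiny fragment releases. Leftover material may suppress ionisation differently at microflow rates, but detecting such a difference is the purpose of the comparison. Charcoal should remove much of the ketoconazole, whose ion at about m/z 531 is in any case far from testosterone at 289. It also removes related steroids that could interfere in untreated medium, but your claim is already confined to stripped media.

Finally, think about volume. A drop of around 40 µL collected seven times yields about 280 µL. Six levels measured in triplicate by two methods, at say 50 µL each, need 1.8 mL per arm. That is roughly ten drops after allowing for losses, a modest number when you are pooling.

Keep the culture recipe and order the reagents. I am confident that this design can support your claim as worded: if the methods match across the six spikes, they agree at low and high testosterone in both stripped media.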